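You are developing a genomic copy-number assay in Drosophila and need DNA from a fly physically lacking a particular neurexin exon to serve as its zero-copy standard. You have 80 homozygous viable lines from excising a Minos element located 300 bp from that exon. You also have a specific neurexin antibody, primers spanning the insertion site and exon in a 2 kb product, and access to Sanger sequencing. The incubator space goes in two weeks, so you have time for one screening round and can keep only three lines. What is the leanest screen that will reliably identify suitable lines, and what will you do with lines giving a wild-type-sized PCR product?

The break starts 300 bp from the exon, so I need a deletion covering that distance plus the exon itself. Most Minos excisions restore the site or leave a footprint of a few bases, and sizeable flanking deletions are uncommon in a repair-proficient background. Among 80 lines I should expect a few at best, possibly none. That argues for screening them all, which takes just one PCR plate and a day or two.

Losing at least 300 bp from a 2 kb product gives an obvious shift on an ordinary gel. Since the lines are homozygous, no intact chromosome should complicate the pattern. Could a wild-type-sized band conceal what I want? It would need a deletion almost exactly balanced by inserted DNA, which is too remote to justify sequencing dozens of lines. Small lesions might disrupt expression, but they leave the exon there to be amplified.

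The antibody has the same weakness. A protein-null fly can retain the exon, while an in-frame exon deletion can retain the epitope. Staining would cost days and answer nothing about copy number.

A short band is not sufficient either, because the deletion could run away from the exon or stop partway through it. Sanger reads across the junction will resolve that within a week. A blank lane could mean a lost primer site, retained transposon or poor DNA. With no junction to read and only one round available, I cannot trust it as a standard.

I will PCR all 80 lines alongside wild type, sequence only the shortened products, and keep up to three whose breakpoints remove the entire exon. I will discard lines giving wild-type-sized products without sequencing or staining, and leave blanks unpursued. I am very confident that a line passing this screen will be suitable, but there is a real risk that none will pass.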